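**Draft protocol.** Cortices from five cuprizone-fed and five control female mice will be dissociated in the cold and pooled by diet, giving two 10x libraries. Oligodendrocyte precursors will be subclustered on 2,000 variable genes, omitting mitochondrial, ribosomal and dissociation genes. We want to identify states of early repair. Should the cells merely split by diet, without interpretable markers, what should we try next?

**Comments.** The groups being compared coincide with the batches being processed. Whenever that happens, a few measurements inflated in one batch vary together, and a method that seeks shared variation can make an axis of them. Your two libraries could thus pull matching precursors apart, exaggerating the diet effect and obscuring the repair states. Such inflation should also appear in cells that have little in common with precursors, which gives you a way to find it.

Cmss1 and Cdk8 can behave this way in mouse droplet data, and as ordinary protein-coding genes they pass your filters. Misassigned ribosomal RNA reads are a plausible but untested explanation. I would proceed as follows.

1. Return to the full dataset and compare libraries within each major cell type. Flag genes with an absolute log2 fold change above 1, in the same direction throughout.
2. Unflag coherent programs, such as an interferon response, since a diet can affect many cell types.
3. Select 3,000 variable genes, remove your usual list, the remaining flagged genes, Cmss1, Cdk8, Gm42418 and Malat1, and keep the top 2,000.
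4. Repeat scaling, PCA and clustering, and compare loadings, markers and library composition with the original run.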